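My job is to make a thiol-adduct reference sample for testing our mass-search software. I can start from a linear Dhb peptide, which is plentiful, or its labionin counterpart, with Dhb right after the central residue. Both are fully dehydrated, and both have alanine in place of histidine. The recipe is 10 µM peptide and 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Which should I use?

A mass-silent histidine crosslink could block Dhb, but neither peptide has histidine to form one.

Really I'm choosing between the same group in a loose setting and a constrained one, and I'm tempted to judge by access alone. Yet an exposed group can be intrinsically slow, while a ring can accelerate it, probably by deforming it toward the product. Open-chain Dhb is a poor Michael acceptor, so picking the accessible version would probably cost me a day and yield no reference.

I'll use the cyclized peptide. Labionin can strongly activate the adjacent Dhb even with a quaternary carbon next door. As a starting estimate, drawn from a single scaffold, I expect about a third converted in one hour and over 70% in five. I'll measure the +78.01 Da peak at both times, let a partly labeled first sample keep going, and take one steadily growing adduct as the expected behaviour of properly cyclized material.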